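Three kilobases of trailing DNA exert almost no drag on a kinesin motor, yet can lengthen its apparent runs along a microtubule. The bulky cargo probably keeps a detached motor nearby long enough to rebind, so that separate runs look like one.

In fission yeast, a fluorescent tag on the wall-building enzyme Bgs1 seems innocent, since normal cells still divide centrally. However, it partly corrects misplaced division in cells lacking the anchoring protein Pxl1, making that protein seem less important.

These cases share a pattern rather than a mechanism: a supposedly passive passenger contributes to the result.

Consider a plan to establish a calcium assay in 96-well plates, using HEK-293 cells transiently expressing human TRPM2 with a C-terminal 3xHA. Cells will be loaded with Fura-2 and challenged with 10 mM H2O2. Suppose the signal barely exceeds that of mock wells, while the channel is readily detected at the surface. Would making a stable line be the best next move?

This protein also carries a passenger assumed to be inert. Attachments can change how each molecule behaves, which counting molecules will not reveal. The HA repeats take the place of the DNA or fluorescent tag, and a stable line would inherit them, wasting weeks on the same defective channel.

The motor and yeast seem to perform better, so they cannot tell us the direction here. Human TRPM2 with 3xHA loses almost its whole peroxide response and much of its ADP-ribose current, probably through interference with its terminal gating domain.

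The next move is therefore mutagenesis. End translation immediately after the first HA copy, which brings function largely back. Retest with 10 mM H2O2 beside untagged and mock wells, and build any stable line from the shortened construct.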